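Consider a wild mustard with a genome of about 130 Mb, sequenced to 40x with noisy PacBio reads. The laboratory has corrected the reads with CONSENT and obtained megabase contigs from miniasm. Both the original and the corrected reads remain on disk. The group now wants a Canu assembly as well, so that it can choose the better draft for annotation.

Start Canu from the original reads, with its own correction enabled. Substituting CONSENT at this genome size can reduce NGA50, a measure of correctly aligned contiguity, roughly ten- to thirtyfold and lose a third of the assembly, even when miniasm handles those reads well. Prior correction can also fragment miniasm drafts, so additionally run miniasm on raw reads and polish. Compare all three drafts for contiguity, base accuracy and total length against 130 Mb. Evidence is limited, so decide using your full, real dataset. Small or simulated benchmarks can conceal the loss and reverse rankings.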